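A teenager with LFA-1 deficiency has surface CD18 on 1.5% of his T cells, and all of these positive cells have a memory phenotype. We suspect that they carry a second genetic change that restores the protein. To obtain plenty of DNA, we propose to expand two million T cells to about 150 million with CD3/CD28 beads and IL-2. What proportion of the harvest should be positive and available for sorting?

Start with N cells, of which a fraction f are revertant. If revertants expand R-fold and deficient cells D-fold, the harvest contains NfR and N(1 − f)D of each. The revertant share is therefore fR / (fR + (1 − f)D).

Retaining 1.5% requires R = D. However, limited patient evidence indicates that these memory revertants can fail to divide while deficient cells grow normally. With R = 1 and D near 75, expect 0.02%, or less with cell death.

Sort and sequence uncultured positive and negative cells instead. Do not count on expanding sorted positives, because removing competitors cannot be expected to restore division.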